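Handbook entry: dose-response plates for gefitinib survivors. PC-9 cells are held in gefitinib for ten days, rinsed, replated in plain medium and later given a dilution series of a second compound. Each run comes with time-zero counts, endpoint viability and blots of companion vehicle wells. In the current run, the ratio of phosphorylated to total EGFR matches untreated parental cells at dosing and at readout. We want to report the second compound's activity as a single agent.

Most people would first normalise to vehicle, and here that is right.

1. Read the blot, because a kinase can stay suppressed after rinsing, turning an apparent single agent into a combination. Here EGFR phosphorylation is at parental levels at both ends of the assay, so that concern does not apply.
2. Divide each background-subtracted signal by the background-subtracted vehicle mean, since those wells are a valid uninhibited control.
3. Fit the curve and report single-agent activity. Add no further waiting period, because tolerance can fade off drug.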